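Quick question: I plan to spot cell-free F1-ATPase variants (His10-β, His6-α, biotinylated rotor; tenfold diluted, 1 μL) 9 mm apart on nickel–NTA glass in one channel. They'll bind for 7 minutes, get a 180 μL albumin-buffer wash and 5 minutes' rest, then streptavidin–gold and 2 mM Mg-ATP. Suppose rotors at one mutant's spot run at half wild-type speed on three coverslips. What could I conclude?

Your mutant and wild type share the glass, gold, ATP and temperature, so most errors should cancel. What differs is their position in the channel and the mixture each was spotted from.

Position matters if enzyme from an upstream spot lands on a downstream one. Each F1 carries six His tags, so once attached it is unlikely to leave during the experiment, and diffusion covers only a few tenths of a millimetre in minutes, against your 9 mm spacing. The wash could carry unbound enzyme further, but that enzyme passes briefly and diluted, whereas the resident variant had seven minutes to bind. To give a false half speed, a slower variant would have to supply most of the scored rotors on all three coverslips. That is unlikely unless your mutant is practically inactive or unassembled, in which case you would see very few rotors, about as many as between spots. A few strays would simply form a minority at another variant's speed.

Differences in expression mainly change the number of rotors, and soluble reaction components are washed away, so neither should halve the speed of individual molecules. Probe drag cancels less neatly, because it adds a similar time per turn to both enzymes and so pulls their ratio towards one. With small gold particles this is modest, and it would understate a catalytic defect rather than create one.

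With a well-populated spot, you could conclude that the mutation roughly halves rotation speed under these conditions. Since 2 mM ATP is far above the wild-type Km, the likeliest cause is a slower catalytic or product-release step, as weaker ATP binding would need to be drastic to matter. Dwell analysis and an ATP titration would identify the step and separate it from extra ADP-inhibited pausing, but the speed difference itself would stand.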